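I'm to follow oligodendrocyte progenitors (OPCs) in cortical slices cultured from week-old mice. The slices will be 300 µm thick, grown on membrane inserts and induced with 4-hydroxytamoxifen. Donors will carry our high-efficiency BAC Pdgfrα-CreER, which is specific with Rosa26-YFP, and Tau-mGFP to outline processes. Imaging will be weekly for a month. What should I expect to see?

My expectation of scattered green cells rests on a driver whose reputation comes from another reporter. Yet a cell lights up only if it both recombines the reporter and expresses it, so changing either partner can change which cells appear.

Here the newcomer is Tau-mGFP. In adult mice, combining it with this driver, the Kang line, can spread GFP across the CNS at days 7 and 30, even after one tamoxifen dose. Tau-rich neurons might be responsible, but that is untested and the evidence is thin. For young slices I can only suspect the same outcome, a green mesh in which I couldn't follow any cell.

I'll pilot the less efficient Rivers Pdgfrα-CreERT2 alongside it, with vehicle and Cre-negative slices, staining for GFP and PDGFRα at days 7 and 30. Provided that single lineage cells are resolvable, I'll trace with Rivers, expecting it to mark a subset of OPCs as well as their progeny. Any later knockout phenotype could be diluted by its partial recombination, so I'll confirm that using Kang without Tau-mGFP, counting new oligodendrocytes by EdU and CC1.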